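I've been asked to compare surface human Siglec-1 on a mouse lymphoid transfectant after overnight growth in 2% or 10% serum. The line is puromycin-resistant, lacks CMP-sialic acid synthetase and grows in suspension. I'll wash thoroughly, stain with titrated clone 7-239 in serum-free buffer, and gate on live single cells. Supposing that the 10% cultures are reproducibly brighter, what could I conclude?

I'd be relying on a single epitope across conditions that could change the cell's coating. If neighbouring molecules conceal it more in one condition, brightness will differ even at equal abundance. That happens with Siglec-1, whose binding to sialic acids on its own cell hinders 7-239 despite the antibody's nanomolar affinity. Neuraminidase therefore brightens ordinary transfectants stained with this clone, while 7D2 shifts little and tracks amount better.

But this requires a sialylated surface. Without the synthetase, my cells can't make the activated donor that sialyltransferases use, even from sialic acid taken up from serum. Neither culture has the sugars that do the masking.

I'll keep 7-239 as planned, subtract background and compare medians across independent cultures. A consistent increase would support more surface Siglec-1 per cell in 10% serum.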